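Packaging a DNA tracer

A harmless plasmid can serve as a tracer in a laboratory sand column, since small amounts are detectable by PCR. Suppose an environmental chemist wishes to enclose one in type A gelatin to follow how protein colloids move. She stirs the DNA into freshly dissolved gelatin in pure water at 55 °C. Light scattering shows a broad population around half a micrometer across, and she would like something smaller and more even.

The first thing to change is the temperature at which the ingredients meet. Heat dissolves gelatin well, but complexes formed at 55 °C are typically at least twice as wide and much more variable. She should let both solutions settle at 37 °C, add the plasmid and vortex for one minute. To strengthen the assembled particles without crosslinkers, she can then alternate 30 minutes at 55 °C with 5 minutes at 0 °C, four times. Support for this procedure comes from limited conditions, so she should confirm size and stability in her column water.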